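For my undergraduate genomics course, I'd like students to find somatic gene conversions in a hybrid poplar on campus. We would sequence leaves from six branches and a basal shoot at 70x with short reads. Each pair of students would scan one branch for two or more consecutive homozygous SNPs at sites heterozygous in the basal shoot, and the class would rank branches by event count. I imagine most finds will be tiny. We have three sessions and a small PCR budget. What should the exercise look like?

Organise it around which finds deserve counting. Even with deep coverage and careful alignment, hybrid yeast tracts resting on fewer than ten SNPs, most notably two or three, sometimes carry calls at odds with spores from that line. Those with ten or more are borne out. A ranking of every tiny run could therefore mislead your students.

In session one, have them list tracts with their SNP counts and rank the branches twice, requiring first two SNPs and then ten. Present ten as a yeast figure whose suitability for poplar they will be testing.

In session two, have the class amplify about ten short tracts and three long ones from the relevant branch and the basal shoot, then send the products for Sanger sequencing.

In session three, read the traces. Confirmation means double peaks in the basal shoot and single peaks in the branch. Discuss why one mismatched site needn't invalidate a whole tract, why the filter loses real small events, and why lowering it would take more assays.

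Grade a final ranking that states its cutoff, counts tracts of at least ten SNPs plus confirmed shorter ones, and lists the remainder as candidates.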